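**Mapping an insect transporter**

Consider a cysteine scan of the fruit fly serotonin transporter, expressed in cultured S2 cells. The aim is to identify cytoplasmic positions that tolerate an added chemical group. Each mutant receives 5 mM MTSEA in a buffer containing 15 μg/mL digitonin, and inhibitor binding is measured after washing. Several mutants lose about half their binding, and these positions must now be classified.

Calling these positions tolerant could mistake unmodified protein for modified protein that still works. Observed inhibition is the product of the fraction modified and the fractional effect of modification. MTSEA is described as membrane permeant, yet even millimolar amounts can leave cytoplasmic cysteines untouched when permeabilization is inadequate. An effect that is really complete may then appear half its size.

Access must therefore be established before classification. Expose cells for five minutes to 1 μM to 5 mM MTSEA at several digitonin concentrations, from zero to above 25 μg/mL. Wash, measure specific binding, and divide by the value from cells given the same detergent without reagent. The working dose is the lowest that yields maximal inhibition while leaving good binding in those controls. Uptake cannot serve as the readout because it collapses in permeabilized cells. A dose suited to mammalian cells may not transfer to insect cells, so it must be found directly.

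Check the parent construct for background reaction at that dose. Classify a position as partly tolerant only when neither more detergent nor more reagent deepens inhibition.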